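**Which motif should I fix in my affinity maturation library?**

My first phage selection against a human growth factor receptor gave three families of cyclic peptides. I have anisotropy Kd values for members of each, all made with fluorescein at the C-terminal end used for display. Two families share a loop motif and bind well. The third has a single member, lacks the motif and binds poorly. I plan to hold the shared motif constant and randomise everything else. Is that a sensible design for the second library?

**Accepted answer**

That design permanently excludes family three, so first establish that it deserves excluding. All your numbers come from one dye position. Fluorescein can cost a peptide a couple of orders of magnitude in affinity even at the end that held the phage, and families that bind differently need not pay the same price. Your motif might simply mark the peptides that tolerate the dye.

Have the singleton and the leading members of the other families synthesised without labels, and measure their Kd values by surface plasmon resonance. Competition is less conclusive here, as the singleton could recognise a separate patch of receptor. Build the library around whichever family is tightest unlabelled. If the singleton remains poor, go ahead as planned.

For screening the next generation, make the chosen parent with dye at each end in turn, and use a version whose Kd lies within a few-fold of the unlabelled value.

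There is too little evidence to say how likely a reversal is, but a few peptides cost less than a misdirected library.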